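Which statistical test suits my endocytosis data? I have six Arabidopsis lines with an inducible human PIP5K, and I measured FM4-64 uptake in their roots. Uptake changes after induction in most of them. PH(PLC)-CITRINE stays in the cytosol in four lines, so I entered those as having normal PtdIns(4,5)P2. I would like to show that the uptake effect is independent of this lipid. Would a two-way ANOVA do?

Those four lines were classed as normal because PH(PLC) stayed cytosolic, but in Arabidopsis roots it can do that despite a huge kinase-driven increase. No ANOVA can repair misassigned groups. Measure all six lines and the parent, with and without inducer, by ³²P labeling and thin-layer chromatography. Calculate induced/mock changes in PtdInsP2 as a fraction of labeled phospholipid and in PtdInsP2/PtdInsP, then relate uptake to those values. Loss of PH(FAPP1) from the plasma membrane would corroborate kinase activity. Remember that falling PtdIns4P could also affect uptake.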